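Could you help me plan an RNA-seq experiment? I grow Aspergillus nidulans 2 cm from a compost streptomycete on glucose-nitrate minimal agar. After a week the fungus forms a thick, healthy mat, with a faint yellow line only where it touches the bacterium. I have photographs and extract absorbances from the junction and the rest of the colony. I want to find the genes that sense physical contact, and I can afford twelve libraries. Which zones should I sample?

The thick mat is what stands out. Even minimal medium gives growth dense enough to hide a response to a diffusible signal, perhaps by leaving too little per cell. Your yellow line could simply mark the highest dose, so test the need for contact before sequencing.

Pour buffered salts agar without added carbon or nitrogen. Cut two 15 mm wells, fill one with your minimal agar and the other with M79 agar, and inoculate the fungus and bacterium on their respective plugs. Try several gaps and incubate at 30°C for about a week. The fungus will spread thinly from its food.

Look for yellowing before the colonies meet, and check that the fungus alone stays uncoloured. Confirm with the bacterium inside dialysis tubing, expecting a weaker response. This layout has little testing across partners, so run your original plates alongside.

If colour crosses the gap, sequence four replicates each of the facing edge, the far edge and the fungus-only edge. Interpret the differences as responses to a nearby bacterium, since touch would be unnecessary.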